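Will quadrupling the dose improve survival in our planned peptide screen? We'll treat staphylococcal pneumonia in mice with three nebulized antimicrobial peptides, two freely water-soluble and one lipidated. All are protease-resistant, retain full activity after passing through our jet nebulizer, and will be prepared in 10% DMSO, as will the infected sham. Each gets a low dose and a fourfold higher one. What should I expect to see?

Best answer: With peptides, the first thought is usually degradation, but yours withstand both proteases and the nebulizer. What catches my eye is that every dose comparison takes place against a single, possibly active, background. When a background and a treatment interact, the slope you observe belongs to the pair. It may be steeper, flatter or opposite to the treatment's own, and a group given only the background offers no warning.

For you, this means that a flat or falling response might be read as peptide toxicity, or as a limit to efficacy, when the same peptide in water would have kept improving. DMSO is not inert in mouse lungs, where it can impair bacterial clearance. With water-soluble silver complexes against Pseudomonas, 10% DMSO also seems to invert the dose response, leaving little or no protection at the high dose. The explanation is unknown, and peptides against staphylococci may behave differently, so I wouldn't promise either direction.

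Putting DMSO in all the arms doesn't remove it from the answer. Test the two soluble peptides in sterile water, and give the lipidated one only as much DMSO as its high dose requires. Each vehicle needs a simultaneous infected sham. Use DMSO versions of the soluble peptides purely as bridges, at both doses, and compare their benefit over sham across vehicles. Look at the confidence interval, since a nonsignificant interaction in small groups excludes little. If survival falls with dose in DMSO, check airway-cell cytotoxicity and consider a DMSO-free formulation before dropping that peptide.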